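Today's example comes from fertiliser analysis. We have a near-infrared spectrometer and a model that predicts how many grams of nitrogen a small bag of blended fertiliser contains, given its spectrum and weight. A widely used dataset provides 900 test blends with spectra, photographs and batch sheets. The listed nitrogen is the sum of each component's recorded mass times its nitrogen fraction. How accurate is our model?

You will be tempted to subtract and average straight away. But somebody typed those batch sheets. If 45.0 grams of urea became 4,500, the spectrometer still saw an ordinary blend, and our model now appears to underestimate enormously. Because a standard deviation squares deviations, a handful of such entries can outweigh all the others.

So leave the predictions closed. Look at the quartiles, spread and extremes of the references in each split. Does any bag hold more nitrogen than it could? Then go down a level. Is each component present in a sensible amount, and do the components add up to the bag's weight?

Check suspect records against the photographs. Change a mass only when independent evidence supports the change, and recalculate the nitrogen. Unusual but real blends stay, while irreparable records leave the corrected set. Write down every decision. A large residual alone is never grounds for removal.

Now score the same predictions twice, using published and corrected references. Each time, give the mean absolute difference and the Bland–Altman limits, which are the mean difference ± 1.96 standard deviations. Present both, and say how many records you changed or dropped.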